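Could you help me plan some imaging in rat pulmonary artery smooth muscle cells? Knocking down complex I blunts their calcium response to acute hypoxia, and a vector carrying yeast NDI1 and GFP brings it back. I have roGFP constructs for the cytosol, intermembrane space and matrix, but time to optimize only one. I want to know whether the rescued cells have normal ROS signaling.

Use the matrix construct, because NDI1 faces the matrix. When hypoxia backs up reduced ubiquinone, NDI1 probably stalls and leaks electrons there. Escaping peroxide could then make the intermembrane space look normal. In mouse glomus cells, NDI1 turns the usual hypoxic fall in matrix ROS into a rise. That evidence is limited, so establish the direction in your muscle cells.

First, remove GFP from the vector, since it contaminates roGFP readings. Prepare control and knockdown cells, each with and without NDI1. Only controls lacking NDI1 define normal, because the enzyme can alter ROS alongside intact complex I.

Image each cell through baseline, hypoxia and recovery. Subtract background, calculate the excitation ratio R = F400/F484, and take ΔR = R(hypoxia) − R(baseline) before reoxygenating. After recovery, verify the probe with 0.1 mM hydrogen peroxide. Separately, check that the hypoxic NADH rise survives 1 µM rotenone, as expected if NDI1 carries it.

A reversible, positive ΔR found only with NDI1 means the rescue changes where ROS appears. It does not show that ROS drives the calcium response.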